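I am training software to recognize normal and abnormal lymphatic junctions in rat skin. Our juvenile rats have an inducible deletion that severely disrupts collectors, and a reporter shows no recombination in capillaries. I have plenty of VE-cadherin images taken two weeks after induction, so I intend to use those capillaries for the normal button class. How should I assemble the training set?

Labeling unrecombined cells as normal is customary, but here it could teach your software that damaged buttons are healthy. Disrupted collectors can disorganize the untargeted capillaries draining into them within two weeks, without another challenge.

Build the normal class from matching skin in identically induced control littermates. Keep mutant capillaries separate, and have a blinded observer compare their button length, spacing and orientation with control ranges before assigning labels. The evidence comes from images of young mouse ears, so use that comparison to learn whether your rats behave similarly.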